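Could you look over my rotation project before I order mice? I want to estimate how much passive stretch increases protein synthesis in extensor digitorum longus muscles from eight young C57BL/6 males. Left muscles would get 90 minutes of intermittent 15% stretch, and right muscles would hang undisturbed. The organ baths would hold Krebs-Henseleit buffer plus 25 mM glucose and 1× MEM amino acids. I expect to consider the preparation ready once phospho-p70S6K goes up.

Change the bath to high-glucose DMEM. Your enriched buffer lets stretch switch on mTOR without a measurable increase in synthesis, whereas DMEM gives both responses. Phospho-p70S6K climbs in either solution, so it would pass a preparation that misses the effect you want to estimate.

Keep left and right muscles in DMEM at 37 °C, gas with 95% O₂ and 5% CO₂, and exchange the medium every half hour. Add ³H-phenylalanine for the final 30 minutes, and collect any blots under those conditions too. Base your estimate on each mouse's stretched-to-rested incorporation ratio.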